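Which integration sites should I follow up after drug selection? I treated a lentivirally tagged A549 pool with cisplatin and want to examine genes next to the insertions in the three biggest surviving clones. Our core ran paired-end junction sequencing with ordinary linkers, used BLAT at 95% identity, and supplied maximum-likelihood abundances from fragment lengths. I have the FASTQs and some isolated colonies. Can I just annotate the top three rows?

**Best answer:** Rebuild the ranking first, because the real winner may have no row. Its reads all cover one flank, and if A549 differs from the reference there, they can fail the 95% threshold together. Most sites survive, so the output looks normal.

Remap with BWA-MEM and omit the identity cutoff. Demand a perfect match over the first three bases beyond the vector, 60 or more aligned bases, and high mapping quality for reads in repeats. Set ambiguous hits aside, then combine positions within roughly seven bases. Inspect any site that appears or shoots up.

Next, calculate each site's reads divided by all retained reads. An expanded survivor uses up the available fragment lengths, and maximum likelihood doesn't fully repair that. Reads can come much closer for big clones, though PCR bias remains possible. Next time, put unique molecular identifiers in the linker.

These failures haven't been characterized across many lines, so measure copy number independently in your colonies and sequence them. A two-copy colony should show two sites near 50% each. Once those controls pass, choose your genes.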